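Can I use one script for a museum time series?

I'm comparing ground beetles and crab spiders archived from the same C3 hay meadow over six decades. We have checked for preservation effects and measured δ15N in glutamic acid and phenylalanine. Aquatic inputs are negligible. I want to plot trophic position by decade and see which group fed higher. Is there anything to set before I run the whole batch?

One script will do, provided it branches by taxon. Let d be glutamic acid δ15N minus phenylalanine δ15N.

For beetles, use TP = 1 + (d + 8.4) / 7.64.

For spiders, use TP = 2 + (d + 8.4 − 1.89) / 7.64.

The 8.4 accounts for your C3 baseline. The second formula handles the final feeding step separately, because a spider's d seems to exceed its diet's by about 1.9‰ instead of the customary 7.6‰.

Suppose a beetle and a spider both ate only strict herbivores. Their expected d values would be about 6.9‰ and 1.1‰. Both belong at level 3, yet the beetle formula would give the spider 2.25. Your spider trend would keep its shape, but the comparison between groups would be off by 0.75 in every decade.

The spider figure is not firmly established, so include its 1.39‰ standard deviation when comparing groups. If the collection holds herbivores from matching years, subtract their d from the spiders' for a rough upper bound on it.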